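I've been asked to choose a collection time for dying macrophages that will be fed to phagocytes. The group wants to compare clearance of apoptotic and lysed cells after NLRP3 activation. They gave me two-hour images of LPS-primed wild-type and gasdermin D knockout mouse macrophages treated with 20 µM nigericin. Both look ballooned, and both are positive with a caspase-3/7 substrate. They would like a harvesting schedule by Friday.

Any schedule depends on knowing which cells are apoptotic, and these pictures can't tell me. Nigericin can balloon knockouts whose apoptotic caspases are active, probably through osmotic stress. The substrate doesn't settle it either, since pyroptotic cells cleave it too.

My main change will be to film both genotypes with 5 mM ATP. I'll prime with 100 ng/mL LPS for three hours, adding substrate and 0.1 µg/mL propidium iodide (PI) for the last two. After a baseline frame, I'll stimulate and image every few minutes, continuing past two hours. An NLRP3-inhibited well will show me which blebbing comes from ATP alone.

For each cell, I'll subtract substrate onset from PI onset. Wild-type lags define simultaneous. I'll call shrinking, fragmenting cells with clearly longer lags apoptotic, swollen cells with simultaneous signals lytic, and mismatches ambiguous.

The apoptotic harvest belongs between the two onsets, and I expect a window of roughly an hour. Experience elsewhere is mixed, though, so I'll measure ours, with nigericin wells alongside, before promising a time.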